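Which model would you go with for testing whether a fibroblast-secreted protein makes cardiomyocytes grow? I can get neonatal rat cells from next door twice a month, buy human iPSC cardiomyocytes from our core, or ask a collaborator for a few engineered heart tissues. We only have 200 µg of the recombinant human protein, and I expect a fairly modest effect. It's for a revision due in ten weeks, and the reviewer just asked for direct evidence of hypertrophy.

I'd use the neonatal rat cells. They generally give a clearer growth response than iPSC cardiomyocytes, which matters for a modest effect, and you can fit a pilot and three independent preparations into eight weeks. First check that the protein is well conserved in rat, particularly any known receptor-binding region.

Deplete fibroblasts by preplating or Percoll and add 100 µM BrdU during attachment, since contaminating fibroblasts would undermine your claim of a direct effect. Seed about 10,000 to 15,000 cells per well in coated 96-well plates, serum-starve for 24 hours and treat for 48. Pilot 10, 100 and 1,000 ng/mL unless you know the active range, alongside matched buffer and 50 µM phenylephrine. Then fix the dose and use six wells per condition in each preparation. Check endotoxin and include heat-inactivated protein.

Make blinded area of α-actinin-positive cells your primary endpoint, measuring a few hundred cells per condition and treating each preparation as one replicate. Add puromycin incorporation or protein per cell to show that this is growth rather than spreading, with Nppa and Nppb qPCR as support. Gene expression alone probably won't satisfy this reviewer.

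Your protein should be ample. Even at 1 µg/mL, a 100 µL well takes only 0.1 µg, and a 1 mL well for RNA or protein takes 1 µg. Freeze single-use aliquots in low-binding tubes with 0.1% BSA to limit adsorption.

Human iPSC cardiomyocytes become the first choice if cross-reactivity is doubtful or your paper makes a specifically human claim. Reserve a batch now, and switch by week three if phenylephrine works but your protein does nothing. Their area can stay flat even with endothelin-1, so check NPPA and NPPB mRNA before calling the protein inactive, and pilot confocal volume or protein synthesis as your evidence of growth. I'd skip the engineered tissues, because a few are unlikely to resolve a modest effect and the reviewer hasn't asked about force.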